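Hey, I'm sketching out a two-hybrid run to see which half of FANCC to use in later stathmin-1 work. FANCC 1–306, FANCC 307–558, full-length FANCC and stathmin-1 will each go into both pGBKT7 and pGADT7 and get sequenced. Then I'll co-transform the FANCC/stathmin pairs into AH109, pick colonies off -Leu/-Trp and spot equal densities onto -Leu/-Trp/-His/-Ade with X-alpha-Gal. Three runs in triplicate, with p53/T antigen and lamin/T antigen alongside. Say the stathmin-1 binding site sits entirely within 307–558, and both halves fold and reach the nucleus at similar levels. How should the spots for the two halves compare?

With folding and nuclear delivery equal, I expect the difference to come down to which half can bring the Gal4 domains together by binding stathmin-1. My first question is whether a fusion could activate the reporters alone, since the p53 and lamin controls don't test these constructs. To erase the contrast, a bait would have to drive both HIS3 and the stringent ADE2 reporter well enough to sustain growth. Slight HIS3 leakiness is common in AH109, but wouldn't achieve that, and nothing given suggests a strong activation domain. The design also helps to expose one: a self-activating stathmin bait would grow with every FANCC prey, while a self-activating 1–306 bait would be positive in only one orientation. Empty-vector partners would confirm either pattern, but I wouldn't predict it.

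Next I wonder whether stored nutrients or saturation could blur the comparison. Carried-over histidine and adenine might allow roughly two or three divisions, a four- to eightfold increase. Turning a spot of around ten thousand cells into a dense patch of ten million takes about ten divisions, so carry-over should leave only a haze. Growth and blue colour do plateau, which could make two real interactions of different strength look alike, but that won't let a non-binder catch up.

I therefore expect FANCC 307–558 with stathmin-1 to give growing, blue spots in roughly three to five days, and FANCC 1–306 to give essentially no growth or colour, like lamin/T antigen, although both will grow on -Leu/-Trp. Full-length FANCC should also be positive. The contrast should run the same way in both orientations, though its strength may differ and needn't match p53/T antigen. With that pattern, I would take 307–558 forward.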